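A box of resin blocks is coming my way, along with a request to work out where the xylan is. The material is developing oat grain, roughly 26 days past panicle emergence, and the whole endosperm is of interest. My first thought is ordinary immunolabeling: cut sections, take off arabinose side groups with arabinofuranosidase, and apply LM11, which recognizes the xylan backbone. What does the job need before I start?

Above all, I need an alkali step. With the enzyme, oat endosperm at this stage shows three to four almost empty cell layers under its outermost layer, the aleurone. With NaOH, the same layers label strongly. My first thought would have had me drawing a gap where there is xylan.

I'll cut four consecutive sections, give them all 30 minutes in 2 M urea, and wash them well in phosphate-buffered saline (PBS). Urea strengthens labeling, though it leaves the gap.

Next come the room-temperature treatments. Two sections get 0.05 M NaOH for 90 minutes, the third gets an hour of arabinofuranosidase at 1 mg/mL in PBS, and the fourth gets only PBS. Once the washes run neutral, I'll put xylanase at 1 mg/mL on one alkali section for an hour and rinse it. Destroying the xylan ought to erase the signal.

Everything then gets 30 minutes in 1% bovine serum albumin in PBS, followed by LM11 in the same blocker for at least an hour on the bench and overnight at 4 °C. In the morning I'll wash, add labeled secondary antibody, and photograph the set at one exposure. If alkali fills the gap and xylanase empties it, I'll report masked xylan.

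My benchmate, reading this, asks, "How much can you trust the NaOH, and what's your fallback if it lets you down?"

I trust it to show xylan in those layers in oat of this age. I can't vouch that it uncovers all the xylan or leaves all of it in place, so I won't turn intensity into content. Should labeling survive xylanase, I'll resolve what is binding before I report it. Should a region stay empty in every treatment, I'll write "not detected" and get it analyzed chemically before saying more. I'm making the map with NaOH.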